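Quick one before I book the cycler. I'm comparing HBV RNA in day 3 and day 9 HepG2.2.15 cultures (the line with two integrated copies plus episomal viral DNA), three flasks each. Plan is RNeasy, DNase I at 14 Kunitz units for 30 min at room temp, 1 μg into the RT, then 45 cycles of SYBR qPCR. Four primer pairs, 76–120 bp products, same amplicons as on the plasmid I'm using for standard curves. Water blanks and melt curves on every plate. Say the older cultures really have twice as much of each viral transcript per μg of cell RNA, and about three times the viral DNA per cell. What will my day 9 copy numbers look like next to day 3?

The thing I'd weigh first is viral DNA, since your primers can't distinguish it from cDNA, and neither water blanks nor melt curves would reveal it. The lysis buffer opens capsids as well as cells, and the silica column can retain small viral DNA along with RNA. DNase I also cuts RNA:DNA replication intermediates less efficiently than ordinary duplex DNA, so a little may survive.

However, these cells transcribe HBV abundantly, the column favours RNA, and 14 Kunitz units for 30 minutes is a substantial digest. I'd roughly expect DNA to contribute a few percent of the signal or less. With similar removal on both days, a 5% contribution at day 3 would turn your 2-fold rise into 2.05-fold. Even 20% would give only 2.2-fold. DNA would have to supply half the signal to reach 2.5-fold, which is unlikely after that treatment.

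The DNase itself could also digest new cDNA if carried over active, while heating it with magnesium present can fragment RNA. Column cleanup, or EDTA before heat inactivation, takes care of this, and modest losses shared by both days would cancel.

Expect day 9 copy numbers to be about twice those on day 3 for all four primer pairs, with Cts roughly one cycle earlier. The plasmid curve reports cDNA equivalents, summed over whichever transcripts contain each amplicon, but the ratio holds. Go ahead and book the cycler, and add no-RT wells for both days to document the DNA background.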